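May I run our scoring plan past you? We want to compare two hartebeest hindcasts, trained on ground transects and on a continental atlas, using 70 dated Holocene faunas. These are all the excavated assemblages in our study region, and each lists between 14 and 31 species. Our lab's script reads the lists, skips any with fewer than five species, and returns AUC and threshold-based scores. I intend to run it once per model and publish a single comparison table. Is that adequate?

Yes, run it once per model and publish the single table.

A minimum species count matters when it removes sites. In hartebeest hindcasts scored against Holocene African fossils, discarding species-poor assemblages lowers specificity, the true skill statistic (TSS) and AUC, and tends to raise presence-focused scores. Your poorest assemblage has 14 species, however, so the script discards nothing. Because these are all of the region's assemblages, you have not screened out poor ones earlier either. Your table will already contain the unfiltered scores.

The ordinary procedure applies.

1. Fit the transect and atlas models with the same algorithm and climate variables.
2. Give each the suitability threshold that maximises sensitivity plus specificity on modern data.
3. Project both to the past time slices.
4. Assign each fauna to every slice its dates overlap, and extract the predicted suitability of its grid cell.
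5. Apply the thresholds and count correct presences, missed presences, correct absences and false presences.
6. Calculate sensitivity as the share of hartebeest records predicted suitable, and specificity as the share of records without hartebeest predicted unsuitable. Add the two and subtract one to obtain TSS.
7. Calculate precision as the share of predicted-suitable records that contain hartebeest, and obtain AUC from the continuous suitability values.

Give the table one row for the transect model and one for the atlas model, describe the test set in the caption as usual, and compare the two directly on all 70 faunas.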